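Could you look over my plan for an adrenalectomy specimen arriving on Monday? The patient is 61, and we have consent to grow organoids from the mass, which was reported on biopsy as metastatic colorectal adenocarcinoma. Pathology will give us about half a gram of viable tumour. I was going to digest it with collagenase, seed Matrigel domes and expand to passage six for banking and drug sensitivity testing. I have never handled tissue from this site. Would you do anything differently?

Your plan is sound. Adrenal specimens need different handling when the aim is to grow normal adult cortical cells. Those have limited proliferative capacity and form organoids by clustering. In Matrigel they tend to adhere and are largely lost at passaging, so they are grown floating on low-adhesion plates and harvested by passage three.

Your biopsy identifies colorectal carcinoma. These epithelial cells can found organoids through their own division, wherever the metastasis has lodged, so domes remain the right choice.

1. Trim away fat, necrosis and any rim of adrenal tissue, and fix a piece of tumour for reference.
2. Digest the rest to small clusters, wash them and suspend them in cold Matrigel.
3. Set the domes at 37°C and add your usual colorectal tumour medium, including Y-27632 at first.
4. Feed two or three times a week and split according to growth, freezing some early vials.
5. Confirm identity with CDX2 or SATB2 staining against the reference piece.

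If the line establishes, carry on to passage six and test your drugs.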